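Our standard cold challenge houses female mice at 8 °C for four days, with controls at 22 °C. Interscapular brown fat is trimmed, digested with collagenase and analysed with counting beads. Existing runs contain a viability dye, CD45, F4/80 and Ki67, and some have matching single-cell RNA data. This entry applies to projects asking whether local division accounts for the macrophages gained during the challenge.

1. Split the F4/80+ gate before interpreting Ki67. This step matters most, because F4/80 also stains monocyte-derived dendritic cells, which make up about half of the depot's dendritic cells by day four. Their cycling can be mistaken for macrophage division, even with perfect isotype controls. Remove eosinophils and monocytes, require both CD64 and MerTK for macrophages, and select dendritic cells from what remains with CD11c and MHCII. Include CD11b and CD209a to recognise the monocyte-derived subset. Never separate on MHCII alone, which resident macrophages share.

2. Consult any matching single-cell data to see where cycling and F4/80 expression coincide. Plot Adgre1 beside Mki67, Top2a and Birc5. Annotate monocyte-derived dendritic cells with Cd209a and Itgam, type 1 dendritic cells with high Irf8, resident macrophages with Folr2 and Mrc1, and lipid-handling macrophages with Trem2 and Gpnmb.

3. Tabulate cells per depot and cycling fraction by subset and temperature, because numbers and Ki67 can rise in different cells. With gate share w and cycling fraction p, the whole gate reads P = Σ(w × p), and each subset contributes w × p / P. Hypothetically, 25% dendritic cells cycling at 30% and 75% macrophages cycling at 2% give 9%, with five-sixths of that coming from dendritic cells.

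4. Back-gate cycling events to verify their identity, then run a two-hour EdU pulse around days three to four to confirm DNA synthesis. Accept macrophage proliferation only when labelling increases in the gate cleared of dendritic cells.

5. Label counts and Ki67 from older runs "F4/80+ myeloid cells", since that panel cannot explain macrophage expansion. Note that dendritic cells probably contribute much of the cycling.

6. State the limits. Our expectation of dividing dendritic cells and recruited macrophages comes from transcripts at one cold time point in one depot, without flow confirmation or tracing, so some macrophages may still divide.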